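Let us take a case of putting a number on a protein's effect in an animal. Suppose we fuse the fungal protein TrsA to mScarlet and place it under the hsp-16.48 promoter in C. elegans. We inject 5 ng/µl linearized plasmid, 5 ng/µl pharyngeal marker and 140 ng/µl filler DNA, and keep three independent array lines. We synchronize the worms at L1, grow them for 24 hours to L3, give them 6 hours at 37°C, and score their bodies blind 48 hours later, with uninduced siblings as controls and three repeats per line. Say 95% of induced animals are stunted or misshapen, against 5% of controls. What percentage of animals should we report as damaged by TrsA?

We are tempted to subtract and report 90 percentage points, so let us check what else separates the two groups. The filler DNA, pharyngeal marker and array are present in the uninduced siblings too, so together with any promoter leak they account for no more than the 5% background.

Next we have mScarlet, which is induced along with TrsA. It is monomeric and generally well tolerated, so it is unlikely to deform nearly every animal, though a tag-only line would check that.

Then we have the heat, which does much more than switch on a promoter. C. elegans normally grows at 15 to 25°C, and induction typically takes an hour or two at about 33°C. Several hours at 37°C is the kind of exposure used to kill worms in thermotolerance assays. Even allowing for the plates to warm up, we should expect six hours to kill many or most L3 larvae and leave survivors arrested or malformed. Two days later, those would be scored as stunted or misshapen. Heat alone could supply the entire difference, in all three lines, and our unheated controls cannot reveal it.

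So we cannot report any percentage as damaged by TrsA. The 95% describes severe heating plus expression, and heat injury is the likeliest main cause. We should repeat with roughly 30 to 60 minutes at 33 to 34°C, confirm red fluorescence, and heat mScarlet-only animals and array-negative siblings identically. Scoring deaths separately, we can then report the excess deformity over the heated mScarlet-only control.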